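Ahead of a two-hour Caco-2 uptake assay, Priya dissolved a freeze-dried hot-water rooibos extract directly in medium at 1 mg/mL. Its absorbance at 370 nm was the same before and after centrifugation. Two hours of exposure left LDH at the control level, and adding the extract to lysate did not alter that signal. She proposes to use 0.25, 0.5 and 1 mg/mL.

This is a water extract that loses nothing on spinning, so it stays dissolved at her highest dose. A clean top-dose result can mislead when an ethanolic extract sheds hydrophobic material in medium, potentially leaving weaker mixtures more damaging than strong ones. Priya has no such precipitation, and dilution should simply reduce exposure. Her lysate check also shows that the assay can detect released enzyme. She should go ahead with all three doses for two hours, sampling the uptake medium for LDH as routine confirmation.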